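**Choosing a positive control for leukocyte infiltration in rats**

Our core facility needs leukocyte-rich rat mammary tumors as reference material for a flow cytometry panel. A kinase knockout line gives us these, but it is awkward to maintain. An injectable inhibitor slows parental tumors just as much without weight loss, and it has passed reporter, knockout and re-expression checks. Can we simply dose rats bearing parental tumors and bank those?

**Best answer**

Keep the knockout as your reference until you have counted leukocytes in treated tumors. Injection exposes the rat's whole immune system, so equally small tumors can have opposite infiltrates, even with your checks passed. In mice, losing Ago2 can raise leukocyte numbers severalfold, whereas inhibiting it with acriflavine can cut them by about half and restrain growth without adaptive immunity. Results differ among labs and may not carry over to rats, so verify it as follows.

1. Review the inhibitor's other activities, especially against proliferating cells.
2. Measure CD45+ cells and subsets per milligram in drug, vehicle, knockout and parental groups, about five days into dosing and at your intended harvest.
3. If numbers decrease, look for losses in blood, spleen and treated knockout tumors.
4. Before calling the two equivalent, compare growth in normal and Rag2-deficient rats. Calculate mean intervention volume over mean control volume, and test the intervention-by-host interaction on log volumes. A benefit requiring T or B cells disappears in deficient animals.

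Switch only if infiltration and immune dependence both follow the knockout.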